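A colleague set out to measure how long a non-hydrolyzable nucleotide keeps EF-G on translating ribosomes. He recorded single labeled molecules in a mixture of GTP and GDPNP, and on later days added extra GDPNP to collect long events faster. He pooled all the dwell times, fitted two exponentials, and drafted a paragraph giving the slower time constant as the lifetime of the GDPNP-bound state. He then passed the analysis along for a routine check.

The pooling needs to be undone. It assumes that extra analog changes only how often stalls occur. However, stalled EF-G seems to release GDPNP while staying on the ribosome, and to leave once it captures and hydrolyzes GTP. More analog means more recapture of GDPNP, so his later stalls could be several times longer than his earlier ones. The pooled constant would then depend on how much he recorded each day.

He should first refit each mixture separately by maximum likelihood, with its own slow fraction and slow lifetime. Because his additions also changed total nucleotide, he should follow up with at least three ratios at one total concentration and a GTP-only control. Movies should last several minutes, with unfinished events censored and bleaching corrected, or the longest stalls will be clipped.

His single number is defensible if the fraction alone increases. If the lifetime also increases and the signal stays continuous through stalls, he should report it ratio by ratio, describing exchange as supported by kinetics but not directly observed.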